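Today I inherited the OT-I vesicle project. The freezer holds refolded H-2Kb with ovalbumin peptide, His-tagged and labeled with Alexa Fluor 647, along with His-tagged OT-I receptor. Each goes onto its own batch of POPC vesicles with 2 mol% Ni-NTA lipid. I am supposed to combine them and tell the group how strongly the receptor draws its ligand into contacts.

I cannot treat H-2Kb as inert just because it has no textbook homophilic interaction. Prepared this way, class I molecules can hold vesicles together and pile up there, which would inflate my answer. So I will start with H-2Kb vesicles alone, at the final loading, in three preparations. With background removed, I need R = I(contact) / [I(free A) + I(free B)]. Plain overlap gives 1, which I will confirm with a lipid dye. Then I will color the receptor vesicles differently and keep Kb–receptor contacts apart from Kb–Kb contacts, showing that baseline alongside.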